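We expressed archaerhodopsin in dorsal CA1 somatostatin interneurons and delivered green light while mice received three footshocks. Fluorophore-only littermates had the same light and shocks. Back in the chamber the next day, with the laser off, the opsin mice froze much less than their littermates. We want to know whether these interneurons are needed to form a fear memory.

The cells were silenced during learning but active during testing. Silencing disinhibits principal cells, probably recruiting them into a memory that natural cues barely reactivate. Lost and inaccessible memories therefore both predict low freezing.

To separate them, silence again without shocks (two minutes off, three on, two off) in both the training chamber and a novel one, counterbalanced. Somatostatin silencing can evoke freezing in novel surroundings, while other manipulations may need the original chamber. A reversible rise, absent in fluorophore controls and opsin mice shocked without light, reveals memory. Results vary between labs, so check your preparation.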